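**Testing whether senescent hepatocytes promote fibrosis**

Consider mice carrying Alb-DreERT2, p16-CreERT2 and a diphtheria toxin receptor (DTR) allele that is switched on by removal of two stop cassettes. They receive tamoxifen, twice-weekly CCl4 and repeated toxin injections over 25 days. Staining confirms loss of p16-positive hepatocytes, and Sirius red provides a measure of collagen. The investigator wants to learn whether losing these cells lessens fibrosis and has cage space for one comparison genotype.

Choose Alb-DreERT2 plus DTR littermates, and give them identical tamoxifen, toxin and CCl4. Dre leaves hepatocytes throughout the liver behind a single, possibly leaky stop, so prolonged toxin treatment can produce fibrosis without Cre. The tempting control, p16-CreERT2 plus DTR, escapes this damage, making useful ablation look weaker or neutral ablation look harmful. Report that the recommended group leaves the p16 knock-in and Cre unmatched. Because evidence is limited and the mechanism unproven, first test this genotype without CCl4, giving tamoxifen with and without toxin.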